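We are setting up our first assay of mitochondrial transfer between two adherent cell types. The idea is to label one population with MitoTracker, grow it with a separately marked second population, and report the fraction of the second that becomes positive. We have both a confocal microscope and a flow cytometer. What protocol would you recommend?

Positive recipients arise whenever dye reaches them, whether or not a mitochondrion carries it. Donors keep losing dye after the outside has been rinsed clean, so same-day mixing exposes every recipient to stain and can bury rare transfer.

Build your protocol around a day of washout. Treat attached donors with 100 nM MitoTracker Deep Red for 20 minutes at 37°C. Follow with PBS and five changes of growth medium, then incubate without dye at least overnight, preferably for 24 hours. Remove the medium, rinse, detach, wash the pellet twice, and combine with recipients in equal numbers.

This timing has support from microscopy with one dye and few cell types. To establish yours, try 1, 6, 16 and 24 hours, holding each preparation above recipients in a 0.4 µm insert for the full assay. On your chosen instrument, background equals percent positive there minus percent positive with unstained donors. Adopt an interval giving near-zero background, an unchanged median and bright donors, and include that control every time. Because dye might also cross cell contacts, confirm key findings with a mitochondrially targeted fluorescent protein.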